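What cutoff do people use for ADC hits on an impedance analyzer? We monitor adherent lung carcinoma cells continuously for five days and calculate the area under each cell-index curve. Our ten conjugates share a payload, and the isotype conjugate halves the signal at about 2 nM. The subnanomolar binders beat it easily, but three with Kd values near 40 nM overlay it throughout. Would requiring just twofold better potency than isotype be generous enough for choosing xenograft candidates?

Drop the cutoff, and advance well-made conjugates that internalize and bind cells specifically when titrated well above Kd. Impedance registers nonspecific killing too. At 2 nM, a 40 nM binder's occupancy is roughly 2/(2 + 40), or 5%, so any gate could reject it, although it might penetrate tumors better and circulate longer. That advantage is not guaranteed, so test it against isotype in xenografts with matched loading and equimolar doses, reduced threefold until candidates separate. Track blood levels for at least three weeks and regrowth for six to seven, then choose on durable control and tolerability.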